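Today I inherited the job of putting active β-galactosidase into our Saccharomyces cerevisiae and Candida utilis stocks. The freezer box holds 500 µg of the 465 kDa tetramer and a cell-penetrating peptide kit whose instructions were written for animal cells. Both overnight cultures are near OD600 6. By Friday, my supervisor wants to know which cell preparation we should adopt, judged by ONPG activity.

The size tempts me to make spheroplasts, but with Xfect both species acquire similar activity whether or not they have walls. I'll keep them intact and spend my samples on buffer, which matters most, and growth phase.

Those cultures are too dense, so I'll dilute and regrow them in YPD. Each species gets four conditions: early log (OD600 below 1) or mid-log, in either PBS or 10 mM MES, pH 6.0, without salt. For C. utilis, I expect early-log MES to beat the standard PBS preparation two- to threefold. I can't assume that for S. cerevisiae.

Each reaction needs cells at 4 × 10⁷/mL and 5 µg of enzyme, precomplexed with Xfect for half an hour at room temperature. After an hour together, I'll wash, strip surface protein with 1% trypsin for five minutes at 37°C, wash again and lyse.

I'll convert OD420/(minutes × assay mL × OD600) with a standard curve. Tubes lacking peptide will show background, and free enzyme in each buffer will reveal whether MES simply changes activity.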